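A plant physiologist would naturally assume that measuring flashes are harmless, since they add so little light. But I read that flashing cold, brightly lit Arabidopsis more often than hourly can depress photosynthesis, perhaps because repair cannot keep up. The evidence is thin, though checking against rarely flashed plants is easy.

Hearing researchers have similar trouble. A pipette used to load a hair cell with light-releasable calcium can slow the calcium's spread, probably because the fresh carrier it supplies mops calcium up. The mechanisms differ, but both procedures help produce the number they report.

Now for my own job.

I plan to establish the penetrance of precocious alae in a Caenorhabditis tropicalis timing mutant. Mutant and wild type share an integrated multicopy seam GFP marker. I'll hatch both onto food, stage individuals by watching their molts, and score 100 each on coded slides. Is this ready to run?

All my animals carry the observing device, so any disturbance it causes will pass for baseline. The marker is my flash or pipette, and I have no equivalent of the undisturbed plant or cell. Wild type won't reveal suppression, having no early alae to lose. I could describe a strong mutant as weak.

I suspect that direction because, in C. elegans lin-42 nulls, scm::gfp all but erases precocious alae, although an elt-5 reporter doesn't. My species and marker might go either way, so the plan needs unmarked mutants. I'll raise them beside the marked ones, score absent, partial and complete alae by DIC, and compare the any-alae and complete fractions with Fisher's exact test. If the marker shifts either, I'll keep it for cell counts and take penetrance from the unmarked strain.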